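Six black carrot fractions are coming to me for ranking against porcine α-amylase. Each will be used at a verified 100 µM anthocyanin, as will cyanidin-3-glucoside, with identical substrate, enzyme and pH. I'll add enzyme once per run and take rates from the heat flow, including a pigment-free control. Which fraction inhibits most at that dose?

Anyone's first move would be to sort by the drop in initial rate, and here that's right. Black carrot preparations can look inactive at 405 nm, with results varying from lab to lab, so an absorbance assay would have me checking product standards in each fraction. My rates come from heat, so that check has no bearing on them.

I'll calculate 1 − (initial power with fraction/control initial power), confirm that inhibited reactions last longer, and see where my own cyanidin-3-glucoside run falls. The fraction with the largest reduction goes first in the 100 µM ranking.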